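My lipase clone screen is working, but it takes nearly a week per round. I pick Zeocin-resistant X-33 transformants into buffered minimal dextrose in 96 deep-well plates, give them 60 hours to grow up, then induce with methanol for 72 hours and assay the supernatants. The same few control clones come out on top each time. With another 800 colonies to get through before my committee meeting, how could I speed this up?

Shorten both stages, since you only need to rank clones. I would try 36 to 40 hours of growth and 24 hours of induction, which brings a round down to about three days. Lipase assays are usually sensitive enough, and you can add more supernatant or read for longer.

Check this on one plate containing your controls and some known middling and poor clones, sampling at 24, 48 and 72 hours of induction. Adopt the earliest time that finds the same winners. The 60 hours lets wells exhaust their glucose and reach similar densities, so if the ranking gets noisy, go back to 48 hours of growth and normalize to OD. Keep glucose at 1% or less, because any left over represses AOX1. X-33 has a partly defective His4 and grows more slowly without histidine, so include duplicate wells with 80 mg/L histidine to see whether they are ready sooner.

The biggest saving may be running everything together. Your 800 colonies fit into nine or ten plates with controls on each, so start them all at once, or in two batches a day apart. Make glycerol stocks before induction, score against each plate's controls, and retest the top 3 to 5% with your full protocol.

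If shaker space is the limit, first patch onto 500 to 2,000 µg/mL Zeocin to enrich for multicopy clones, though you may lose good secretors with few copies.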